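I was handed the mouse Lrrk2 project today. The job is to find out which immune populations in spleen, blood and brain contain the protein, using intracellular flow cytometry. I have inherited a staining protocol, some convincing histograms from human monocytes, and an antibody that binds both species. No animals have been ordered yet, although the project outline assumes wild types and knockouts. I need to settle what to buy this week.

My worry is abundance. Cultured mouse macrophages carry roughly fivefold less LRRK2 than human ones, so wild types could look like knockouts whichever clone I try. I'll order BAC transgenics expressing unmutated mouse Lrrk2 from its own promoter (JAX 012466), whose macrophages approach human levels. Knockouts go in every run, and I'll subtract their median from the transgenic median for each population. The evidence is slim, so a few nontransgenic littermates will tell me whether native protein is detectable here. I must report the transgenic results as overexpression.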